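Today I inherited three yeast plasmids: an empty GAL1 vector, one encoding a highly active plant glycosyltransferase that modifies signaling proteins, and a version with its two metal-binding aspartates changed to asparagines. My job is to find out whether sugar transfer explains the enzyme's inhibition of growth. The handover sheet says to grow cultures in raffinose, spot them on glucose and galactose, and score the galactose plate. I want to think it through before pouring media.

What would I conclude if both versions failed on galactose? Very little, since a huge amount of nearly inactive enzyme might still modify enough targets. The clean contrast could instead be on glucose, where a trickle of expression may suffice for the wild type alone. I will treat both plates as experiments.

That also rules out raffinose, which would ease repression and invite suppressors. I will grow several new transformants in selective glucose, set the OD600 to 1.0, and spot 4 µL of fivefold dilutions beside the vector. After three to five days at 30°C, glucose gets read first.

A reproducibly weak wild-type row beside a healthy mutant would point to sugar transfer, even with both absent on galactose. Normal glucose growth sends me to galactose, and if both fail there I need a titratable promoter. Failure of both on glucose means lowering expression.

I cannot assume that this enzyme behaves like the few known examples. I will check mutant protein after short induction and test it for remaining activity in vitro.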